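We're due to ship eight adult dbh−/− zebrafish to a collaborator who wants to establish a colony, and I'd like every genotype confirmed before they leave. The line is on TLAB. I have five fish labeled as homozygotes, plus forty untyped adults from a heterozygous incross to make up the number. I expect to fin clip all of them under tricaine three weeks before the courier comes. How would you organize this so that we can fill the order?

The choice that matters most is the tricaine concentration. Adult dbh homozygotes often die after a clip at the routine 0.16 mg/ml, whereas they survive 0.08 mg/ml, so ordinary genotyping could cost you the very fish you mean to send. The observation is anecdotal and confined to one allele on TLAB, so keep records that show whether it holds for your stock.

1. Prepare tricaine at 0.08 mg/ml and set out a numbered recovery tank for each fish.

2. Use that bath by default for the five labeled homozygotes. Handle them gently and return them to clean water promptly.

3. Use the same concentration for the forty untyped fish, starting with the first. Homozygotes reach adulthood at the expected frequency, so about ten should be among them.

4. Confirm that every fish is unresponsive before you cut. It hasn't been shown that the half dose is enough for the siblings. If fish stay responsive, halt the session and talk to your veterinarian.

5. Before running the PCR, record each animal's anesthetic depth, exposure time and recovery, along with any deaths. Keep the biopsy from any fish that dies so that it gets typed too.

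6. Compare those records by genotype, and choose eight confirmed homozygotes that have recovered fully. Hold any others as spares.

7. Send the dosing information with the fish. Mention that homozygotes also seem occasionally to die around mating, and suggest logging breeding deaths by genotype. If homozygotes fare worse, your collaborator can try keeping the line through heterozygotes, although the benefit is unproven, so offer a few carriers as well.

If anesthesia is adequate and the homozygotes survive, ship on schedule and keep 0.08 mg/ml for this line. If losses concentrate in homozygotes, review the anesthetic and handling with your veterinarian before clipping any replacements.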